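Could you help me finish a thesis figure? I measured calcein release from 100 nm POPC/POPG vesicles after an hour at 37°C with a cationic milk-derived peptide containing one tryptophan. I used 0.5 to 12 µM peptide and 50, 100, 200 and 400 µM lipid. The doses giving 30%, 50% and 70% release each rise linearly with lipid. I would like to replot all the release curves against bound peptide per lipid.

Your new axis needs a separate binding measurement. It is tempting to fit those lines to P = x(L + W/K), where P is total peptide, L is lipid, x is bound peptide per lipid, K is the partition coefficient and W is water, 55.3 M. However, this equi-activity analysis gives apparent values, and its K can be several times the tryptophan value despite excellent fits. To see the stakes, at 200 µM lipid a K of 250,000 implies 47% bound, whereas 50,000 implies 15%.

Here is what I would do.

1. Make calcein-free vesicles and cover your peptide range at all four lipid levels, using the concentrations present during incubation, before any dilution. Keep the same buffer and the hour at 37°C.
2. Record full emission spectra with stirring and 280 nm excitation. Subtract a matching vesicle blank from each.
3. Fit a known concentration of lipid-free peptide with a log-normal band, which should peak around 355 nm.
4. Fit every mixture with two log-normal bands. One keeps the reference position and width, with only its amplitude adjustable. The other represents bound peptide and has adjustable amplitude, position and width.
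5. Calculate free peptide as F = reference concentration × (sample free-band amplitude/reference amplitude). Then x = (P − F)/L and K = xW/F, with all concentrations in molar units.
6. Confirm that x falls between zero and P/L and that the bound band is blue-shifted, to about 330–335 nm if the tryptophan is buried. Check these mixtures for aggregation by dynamic light scattering.
7. Interpolate x for each release point. Avoid a single K, since it may change non-monotonically with both peptide and lipid.

The mismatch between the methods is not established for peptides generally, so compare your two sets of coefficients. Your existing lines remain useful for choosing doses.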